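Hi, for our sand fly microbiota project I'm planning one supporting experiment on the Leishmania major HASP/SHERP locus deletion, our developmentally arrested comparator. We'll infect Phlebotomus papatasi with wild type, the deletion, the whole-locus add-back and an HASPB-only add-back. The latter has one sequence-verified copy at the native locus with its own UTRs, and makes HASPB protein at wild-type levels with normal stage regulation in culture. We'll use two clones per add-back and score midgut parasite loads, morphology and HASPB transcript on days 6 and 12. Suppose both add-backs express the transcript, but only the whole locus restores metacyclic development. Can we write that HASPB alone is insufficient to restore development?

A failed rescue demonstrates insufficiency only if HASPB was supplied where and when it was needed. Sequence verification excludes a damaged coding region, two clones make a clonal accident unlikely, and rescue by the whole locus shows that the deletion background can still develop. Parasite loads will distinguish arrest from loss of the infection.

The remaining step is the inference that normal protein in culture, together with transcript in the fly, means normal protein in the fly. Leishmania transcribes its genes polycistronically and controls expression largely through RNA stability, translation and protein turnover. Transcript is therefore a weak proxy for protein, and culture does not reproduce all the signals of the midgut.

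Native position and UTRs reduce this concern, but the single copy has still been separated from the rest of a tandem array. Suppose neighbouring sequence influences processing of its RNA, or the full array provides an output that matters only under midgut conditions. The construct could then make ample protein in culture and detectable RNA in the fly, yet little protein there. Every proposed observation would follow even if HASPB, properly supplied, were entirely sufficient. The whole-locus control cannot expose this, because it restores the surrounding sequence and the other genes together.

The distinguishing measurement is HASPB immunofluorescence on parasites from the dissections already planned, with the deletion defining background. Because HASPB normally rises late in development, its absence on day 12 could be either a cause or a consequence of arrest. The comparison with wild type and the whole-locus add-back should therefore use matched morphological stages, including those on day 6.

As designed, the experiment carries a real risk of mistaking failed expression for insufficiency, so the sentence should wait for that staining. Comparable protein without rescue would support it. If protein is low or undetectable, the supported statement is only that this HASPB construct did not restore development.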